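Can an assumption masquerade as a discovery?

Ecologists measuring ammonia oxidation often treat the isotope-labelled share of ammonium as constant. Microbes meanwhile release unlabelled ammonium, so calculated rates read low. A treatment can then appear inhibitory, probably just because it increases this dilution.

Food chemists fitting NMR signals from fat often allow one decay shape per phase. They can then find a crystal form that is absent, probably because its term collects signal that another cannot describe. Both calculations turn a faulty premise into a finding.

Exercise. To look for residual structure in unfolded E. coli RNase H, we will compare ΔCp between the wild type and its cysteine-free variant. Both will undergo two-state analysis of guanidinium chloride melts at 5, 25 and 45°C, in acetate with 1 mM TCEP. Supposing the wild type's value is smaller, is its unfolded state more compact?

Solution. The premise, corresponding to the constant label or single shape, is that two states suffice everywhere. Any failure passes into the fitted curvature, unseen with only three temperatures. An elevated cold point would shrink ΔCp and mimic compactness, so the conclusion would not follow.

Wild-type apparent ΔG does stop falling below 15°C, even with TCEP. The mechanism is unknown, but one cysteine is required, so the variant escapes the bias. Measure both proteins in duplicate at 15, 25, 35, 42 and 50°C, baselines permitting. Plot the 5°C values against the extrapolations to expose the plateau, and compare ΔCp using only fits from 15°C upward.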